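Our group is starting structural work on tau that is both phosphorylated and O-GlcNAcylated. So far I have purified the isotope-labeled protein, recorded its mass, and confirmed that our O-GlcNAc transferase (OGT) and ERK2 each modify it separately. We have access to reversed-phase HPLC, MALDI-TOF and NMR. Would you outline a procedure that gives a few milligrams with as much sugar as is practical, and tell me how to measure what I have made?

The decisive choice is to enrich for sugar while tau is still unphosphorylated. OGT works incompletely, and a C8 column can select its better-modified products, but even a few phosphates erase that enrichment. Starting with the kinase buys only about 1.4 times as much glycosylation, whereas finishing with it sacrifices almost no phosphate.

1. Reserve some unmodified tau for controls. Mix the rest at about 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc, pH 7.6, and leave it at 31°C for three full days.

2. Heat for 15 minutes at 75°C and centrifuge. Run the supernatant on C8 with a 25-minute gradient of roughly 20–40% acetonitrile in 0.1% TFA, taking narrow fractions.

3. Obtain each fraction's MALDI-TOF mass, subtract that of identically labeled, unmodified tau, and divide by 203 Da. Verify that this sugar count changes across the peak, then pool from the richest downward according to how much protein you need.

4. Recycle the poor fractions. Lyophilize, desalt into ammonium bicarbonate to remove acid, lyophilize again, and repeat the glycosylation and fractionation. The combined enriched pools should hold around a third of the input, at about two sugars per molecule.

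5. Desalt this material and incubate it at 100 µM with activated ERK2 and Mg-ATP at 37°C for five hours. Treat an unglycosylated control alongside it.

6. Heat, centrifuge, desalt and lyophilize. Retain all the tau, because another C8 run is unlikely to improve it.

7. Divide the new mass gain by 80 Da to count phosphates, and compare with the control. For each site, calculate modified/(modified + unmodified) from HSQC intensities, summing peaks split by neighboring modifications.

Expect a mixture whose main sugar site is somewhat over half occupied. Full occupancy requires protein ligation. The margin over the reverse order is poorly established, but you can measure it by trying both on small aliquots.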